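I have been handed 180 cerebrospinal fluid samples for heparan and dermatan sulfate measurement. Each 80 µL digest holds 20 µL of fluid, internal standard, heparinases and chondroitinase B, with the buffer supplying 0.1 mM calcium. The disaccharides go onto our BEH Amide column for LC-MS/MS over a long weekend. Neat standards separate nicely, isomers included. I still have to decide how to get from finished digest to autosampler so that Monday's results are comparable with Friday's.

Most people would just heat, filter and inject, and that was my first thought. But heat only deals with the enzymes. Free calcium passes through the filter, and BEH Amide reportedly loses separation quickly with such digests unless EDTA is added, even at about my calcium level. Overlapping isomers could inflate Monday's numbers. So I need EDTA for the column's sake, at 2.5 mM final.

Is that an excess? Taking the fluid as roughly 1.2 mM calcium, I have 0.1 + 1.2 × 20/80 = 0.4 mM, which leaves ample room for magnesium. Samples, calibrators and blanks will all go this way:

1. I let digestion finish, since the enzymes use calcium.
2. I add 50 mM EDTA stock: 80 × 2.5/(50 − 2.5) = 4.2 µL.
3. I seal, heat at 95 °C for 10 minutes, and spin at about 3,400 × g for 5 minutes.
4. I pass the supernatant through 30 kDa regenerated cellulose with the same spin. Polyethersulfone and polypropylene filter plates can shed PEG-like polymers.
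5. I mix the filtrate 1:1 with acetonitrile in glass inserts, leaving 1.25 mM EDTA.

Before Friday, I should rinse a filter with water and acetonitrile and scan the rinses for peaks 44 Da apart. If the column is new, I will inject processed pooled fluid until the separation settles.

The protection is one laboratory's unquantified observation, with calcium the presumed cause and the dose unoptimized. I will therefore follow retention, peak width and isomer resolution in a pooled control all weekend. Suppression worries me a little, but I can compare signals with and without EDTA on our spare column. If the loss is large, I will divert EDTA's elution window to waste or lower the dose while keeping an excess. Any later plasma or urine work will need its own validation.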